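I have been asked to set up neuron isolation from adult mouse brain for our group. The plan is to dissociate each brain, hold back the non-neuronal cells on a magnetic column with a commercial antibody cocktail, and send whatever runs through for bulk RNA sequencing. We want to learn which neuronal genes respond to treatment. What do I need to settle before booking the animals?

I can't assume that what runs through is neurons. Some labs reach 90% purity, while others retain plenty of endothelium or oligodendrocytes, which could pass for a treatment response. I'll spend one brain on a pilot, counting cells, measuring RNA and running RT-qPCR against unsorted suspension. Cldn5, Olig2 and other non-neuronal markers should drop steeply relative to Map2.

Lingering Cldn5 means trying CD31 beads, whose benefit is uncertain. Lingering Olig2 means anti-O4 depletion before the cocktail. If the markers look clean, I'll keep the cocktail alone. If RNA comes in under about 100 ng, every sample gets the same low-input library preparation.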